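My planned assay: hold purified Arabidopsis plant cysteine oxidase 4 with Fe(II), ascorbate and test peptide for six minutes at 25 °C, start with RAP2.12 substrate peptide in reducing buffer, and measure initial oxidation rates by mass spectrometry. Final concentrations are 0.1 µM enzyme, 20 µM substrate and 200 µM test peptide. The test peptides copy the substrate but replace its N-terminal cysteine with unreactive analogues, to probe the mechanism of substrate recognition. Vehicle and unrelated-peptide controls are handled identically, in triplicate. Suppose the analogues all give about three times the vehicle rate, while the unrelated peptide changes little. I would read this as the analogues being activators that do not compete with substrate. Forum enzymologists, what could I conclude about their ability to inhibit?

The mass spectrometer reports product formed after substrate is added. That rate depends both on how much enzyme is still active after the six-minute hold and on how fast each surviving molecule works. Calling the analogues activators assigns the whole effect to the second factor.

Could the signal itself mislead me? Peptide at 200 µM could alter ionisation or keep dilute enzyme off the tube walls, but the unrelated peptide changes little, which argues against a generic effect. Substrate depletion would tend to compress a difference, and these are initial rates.

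What happens during the hold, though? The enzyme sits with Fe(II), ascorbate and oxygen, without substrate. That mixture can generate reactive oxygen species, so oxidative damage is a real risk, as is ordinary loss of activity at 0.1 µM. An analogue occupying the active site could protect it. Vehicle and unrelated peptide would not, so identical handling doesn't control for this. The very binding that makes a competitor could therefore raise the measured rate.

Can protection outweigh competition enough to give threefold? I'll try illustrative values of 20 µM for Km and 100 µM for Ki. At the planned concentrations, the analogue would halve the rate per active enzyme. It would also occupy two thirds of the sites during the hold. If only free enzyme decays and 7% survives in vehicle, about 41% survives with analogue. Six times as much enzyme working at half speed gives three times the rate. That takes severe decay, and any protection explanation needs at least two thirds of the vehicle activity to be lost, but nothing stated excludes it.

Nor does a tenfold excess over substrate guarantee visible competition. Replacing the cysteine that binds the iron may greatly weaken affinity. True activation remains possible, but this result would not distinguish it from protection by an inhibitor.

I would conclude only that the analogues increase activity measured after the hold, leaving their ability to inhibit unresolved. I would run the assay by adding fresh enzyme last to premixed substrate and analogue, across substrate concentrations spanning Km, with one six-minute-hold comparison alongside for vehicle and analogue to see whether the apparent activation comes from the vehicle losing activity.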